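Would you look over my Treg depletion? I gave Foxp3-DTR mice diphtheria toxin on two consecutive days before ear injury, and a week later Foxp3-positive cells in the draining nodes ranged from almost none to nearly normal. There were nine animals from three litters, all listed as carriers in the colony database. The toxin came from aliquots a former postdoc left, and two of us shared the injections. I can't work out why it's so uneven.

Check the sex and actual genotype of each mouse first. Foxp3-DTR is X-linked, so your "carriers" may include heterozygous females. Through X inactivation, about half their Tregs lack the receptor, and these survive and quickly refill the compartment.

In order of likelihood, I'd consider:

1. You have mixed genotypes. Re-genotype for both alleles and use only hemizygous males or homozygous females. If yours is the usual DTR-GFP line, mostly GFP-negative survivors point to heterozygosity, while GFP-positive ones suggest rebound or underdosing. Check unfixed CD4+ CD25+ cells, since Foxp3 fixation quenches GFP.
2. You're sampling during rebound. Tregs are already returning after a week, so measure 24 to 48 hours after the second dose, expecting over 90% depletion. Dosing every other day sustains it, but monitor weight because autoimmunity develops by the second week.
3. The toxin or delivery varied. Sort your results by aliquot and injector. Replace doubtful stock with fresh toxin in single-use aliquots at −80°C.

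Before repeating the injury, have one person give three confirmed males 25 to 50 µg/kg intraperitoneally on two consecutive days, alongside toxin-treated wild-type controls. If early depletion is still patchy, titrate a new toxin lot.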